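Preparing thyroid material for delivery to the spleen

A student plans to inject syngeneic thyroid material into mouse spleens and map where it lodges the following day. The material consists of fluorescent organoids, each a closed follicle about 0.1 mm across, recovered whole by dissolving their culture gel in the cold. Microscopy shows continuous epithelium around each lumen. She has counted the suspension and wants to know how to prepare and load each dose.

Keep the organoids at their present size and load them gently into an ordinary fine needle whose bore comfortably exceeds their diameter. Mix just before loading so that settling does not change the dose, give equal numbers to each mouse, and inject slowly.

Small size becomes a concern when it is achieved by cutting up a gland. Thyroid minced to 0.2 mm can vanish from the spleen, probably because most of each piece lies close to an injured surface. Since blood flow returns in about two days, cut tissue is better kept near 0.7 mm and delivered through a 20G needle. Experience with that rule varies among laboratories, so anyone grafting cut tissue should verify survival histologically.

These organoids, however, grew to their size and were recovered whole. They have no cut surface, and there is no reason to clump them into larger masses. The student can proceed as usual, first passing a spare aliquot through the needle to confirm that the follicles emerge intact.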